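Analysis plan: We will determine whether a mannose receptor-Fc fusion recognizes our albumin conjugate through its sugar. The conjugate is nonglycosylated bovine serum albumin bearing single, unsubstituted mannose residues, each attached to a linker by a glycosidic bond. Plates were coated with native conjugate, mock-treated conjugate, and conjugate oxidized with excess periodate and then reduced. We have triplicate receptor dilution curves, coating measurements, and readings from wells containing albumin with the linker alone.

A hasty result would mistake poorer coating for lost recognition, so we will first confirm that the wells hold comparable amounts of protein.

The oxidized conjugate can then serve as an ordinary negative control. That use becomes unsafe with complex glycans, where residues lacking vicinal diols survive periodate and may become more accessible. On galactose-containing hemocyanins, for example, macrophage galactose lectin binding can rise while mannose receptor binding falls. Our conjugate carries only single, unsubstituted mannoses. Every one has vicinal diols, and no inner sugar lies beneath it.

We will therefore use the usual analysis:

1. Subtract the linker-only albumin signal at each receptor concentration.
2. Compare native and mock-treated curves to check for handling damage.
3. At a concentration below saturation, calculate the fraction of binding lost as 1 − (oxidized signal / mock signal), using corrected signals.
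4. Report that fraction with its replicate variation.

A fall to background with an intact mock signal will be read as mannose-dependent binding. No enzyme digestion or search for newly exposed sugars is needed.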